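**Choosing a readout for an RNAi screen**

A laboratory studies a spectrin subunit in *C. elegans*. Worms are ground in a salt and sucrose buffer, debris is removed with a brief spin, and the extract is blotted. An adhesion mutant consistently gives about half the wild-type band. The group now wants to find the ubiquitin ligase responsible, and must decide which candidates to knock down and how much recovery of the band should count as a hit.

The screen presupposes a loss that has not been shown. Without detergent, even a gentle spin can pellet much of a cytoskeletal protein, and a larger share in the mutant can halve its band. Hits might merely alter sedimentation.

First boil whole worms of each genotype in SDS sample buffer and blot them uncleared. Also repeat the usual preparation, resuspend each pellet (P) to the volume of its supernatant (S), load equal volumes, and compare P/(P + S). Pursue ligases only if the uncleared total falls, and score hits on uncleared samples.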